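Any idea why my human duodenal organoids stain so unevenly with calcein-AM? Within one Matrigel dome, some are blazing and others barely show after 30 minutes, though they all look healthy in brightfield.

It's most likely uneven dye access. Calcein-AM reaches organoids near the dome surface first, and 30 minutes often isn't enough for the centre. Take a z-stack and see whether brightness follows position or morphology.

- If the edge is bright and the centre dim, it's penetration. Use 5 to 10 µl domes with fewer organoids, and load with 1 to 2 µM fresh dye in serum-free medium for 60 minutes at 37 °C.
- If neighbours at the same depth differ, they may vary in the esterases that make the dye fluorescent, or in P-gp, which pumps it out. Both can change with differentiation, so healthy organoids can look dim. Add 1 µM tariquidar 30 minutes before and during loading. Catching up implicates efflux, while a remaining gap could be esterase activity. Brightness alone won't tell you, especially as P-gp normally pumps into the closed lumen.
- If signal fades with distance from the objective, or thin cysts look dimmer than thick-walled organoids, it's probably optics and cell mass. Compare confocal sections through the epithelium at similar depths, excluding the lumen.

If the pattern is unclear, release some organoids with cold recovery solution and stain them in suspension, with and without tariquidar. Evening out without inhibitor implicates the gel, and gives you a fallback staining method too.

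For viability, add propidium iodide and Hoechst and score dead cells, since dim calcein alone doesn't mean an organoid is dying.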